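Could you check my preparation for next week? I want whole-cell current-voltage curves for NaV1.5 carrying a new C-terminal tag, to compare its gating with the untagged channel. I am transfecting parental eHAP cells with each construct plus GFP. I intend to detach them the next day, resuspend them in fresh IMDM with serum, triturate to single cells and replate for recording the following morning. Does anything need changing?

Your preparation can stay as it is. Fresh medium and trituration cause trouble in BeHAPe, the beta/MPZ knockout derivative, whose membranes bleb and resist sealing. That line calls for medium conditioned over a week ahead, a 10 µm mesh and short stays in the bath. You are using parental eHAP, which does not show that blebbing.

Go ahead and resuspend in fresh medium, pipette until the cells separate, and plate sparsely. Next morning, choose healthy, isolated green cells, monitor access resistance, and run identical voltage steps on both constructs.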